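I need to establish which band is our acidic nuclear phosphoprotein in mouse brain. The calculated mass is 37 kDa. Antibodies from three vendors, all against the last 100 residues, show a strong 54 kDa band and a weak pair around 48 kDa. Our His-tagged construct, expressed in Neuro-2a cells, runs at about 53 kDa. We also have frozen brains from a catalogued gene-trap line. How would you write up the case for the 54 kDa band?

I would reopen the assignment. An endogenous protein should not normally run above a longer, similarly modified version of itself. Even an exact match would be weak support, since tags can cause disproportionate slowing. And three vendors targeting one region may all be selling the same cross-reaction. The weak pair deserves equal consideration.

Start by measuring full-length transcript in the gene-trap brains, because splicing around a trap can preserve expression. If plenty remains, use a verified knockdown in Neuro-2a cells instead. Everything else depends on having real depletion.

Next, buy an N-terminal antibody and probe equally loaded control and depleted lysates with all four reagents, following each band individually. For brain samples, pick the age when the mRNA peaks. Include empty-vector, untagged and His-tagged transfections on those gels, with the untagged product as your position marker.

Write up whichever band falls on depletion, is recognized from both ends and agrees with that marker. A band that holds steady is probably an off-target. If the pair qualifies, purify each member for mass spectrometry to test whether phosphorylation separates them.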